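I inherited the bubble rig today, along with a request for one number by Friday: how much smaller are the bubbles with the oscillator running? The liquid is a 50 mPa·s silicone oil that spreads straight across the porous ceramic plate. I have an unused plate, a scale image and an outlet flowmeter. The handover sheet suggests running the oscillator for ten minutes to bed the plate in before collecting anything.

I'll skip that bedding-in. Pulsing in a viscous, wetting liquid can leave steady bubbles around a third smaller, for half an hour or perhaps until the plate is dried. That would hide much of the benefit I'm measuring, as would switching back and forth.

So I'll finish every steady recording before any pulse reaches the plate, then oscillate at the same mean outlet flow. The reduction is 1 − (oscillatory mean diameter / original steady mean diameter). This memory isn't established for my oil, so I'll check with separate steady recordings afterward.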